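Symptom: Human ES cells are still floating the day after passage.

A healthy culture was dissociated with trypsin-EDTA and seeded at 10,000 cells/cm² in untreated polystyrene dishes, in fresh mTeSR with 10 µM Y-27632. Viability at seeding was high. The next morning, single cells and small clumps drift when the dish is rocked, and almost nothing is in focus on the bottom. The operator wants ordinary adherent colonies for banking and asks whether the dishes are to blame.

Most people would first switch to a coated dish, and that is the right fix here.

Untreated polystyrene can support human ES cells when they are seeded sparsely in fibroblast-conditioned medium with continuous 10 µM Y-27632. They then attach and grow mostly as separate cells, so bare plastic alone would not explain a failure in that medium. This culture, however, is in mTeSR, which probably lacks the attachment factors that conditioning supplies. Failure to attach is expected even with the inhibitor, and gives no reason to suspect the drug stock or the line.

1. Coat tissue-culture dishes with Matrigel as usual.
2. Seed cells from a healthy culture in mTeSR at your normal density, since those left floating overnight may recover poorly.
3. Include 10 µM Y-27632 for the first day if you passage as single cells, then feed daily without it.
4. Check attachment the next morning and colony formation over the following days.

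Bank the colonies once they pass your routine quality checks.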